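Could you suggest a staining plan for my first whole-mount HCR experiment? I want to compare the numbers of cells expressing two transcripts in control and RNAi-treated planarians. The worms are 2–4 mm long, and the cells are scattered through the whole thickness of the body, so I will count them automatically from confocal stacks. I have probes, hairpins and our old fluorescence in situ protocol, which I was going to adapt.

Build your protocol around a soak in DEEP-Clear S1 after bleaching. Your old protocol probably calls for proteinase K, which gets label deeper but gives little extra brightness per cell. Automated counting needs both, and S1 supplies both. Although it is a depigmenting solution, you should use it on worms that are already white. Digestion on top of it offers no benefit, and SDS is no substitute.

Prepare the worms by paraformaldehyde fixation, reduction, methanol storage, rehydration and formamide/peroxide bleaching. Put them in S1 at 37°C for 30 minutes, and wash it out with SSCT, which is 5× SSC plus 0.1% Triton X-100. Prehybridize for half an hour at 37°C, then give them two hours at that temperature in 10 nM probes. Leaving them overnight will not noticeably help.

Now take the tubes out of the incubator. Do all four 30-minute probe washes in HCR wash buffer at about 23°C, because this roughly triples the signal compared with 37°C. After an SSCT rinse, equilibrate in amplification buffer and leave the worms in 60 nM of each hairpin overnight at room temperature.

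The next day, wash for more than an hour in SSCT. Follow with ten minutes each in 4% paraformaldehyde and 0.125 M glycine, and wash once more. Choose ProLong Glass for long acquisitions, or 80% glycerol or Fluoromount-G for a little more signal. Stay away from Scale S4, which wipes out HCR fluorescence. You do not need DEEP-Clear S2.

This advice rests on limited work in small Schmidtea mediterranea, and brighter cells do not guarantee accurate counts. Look at individual deep planes, graph cell intensity against depth with the settings fixed, and count your deepest region by hand for comparison. The cool washes lower stringency, so include worms without probe and worms known to lack the target.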